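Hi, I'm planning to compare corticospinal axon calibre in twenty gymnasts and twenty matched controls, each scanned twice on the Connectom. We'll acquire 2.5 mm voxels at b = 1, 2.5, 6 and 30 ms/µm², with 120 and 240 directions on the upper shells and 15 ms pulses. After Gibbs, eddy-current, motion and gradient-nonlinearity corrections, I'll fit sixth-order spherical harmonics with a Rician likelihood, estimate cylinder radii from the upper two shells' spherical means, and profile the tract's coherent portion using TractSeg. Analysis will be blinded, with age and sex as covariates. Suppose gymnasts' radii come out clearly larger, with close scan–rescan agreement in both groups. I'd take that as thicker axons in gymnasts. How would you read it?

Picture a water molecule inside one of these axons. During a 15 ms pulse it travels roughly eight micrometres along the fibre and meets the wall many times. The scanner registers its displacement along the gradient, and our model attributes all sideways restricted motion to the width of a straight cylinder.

Now picture water in a glial cell. It too is restricted, so its signal can survive after most extracellular signal has gone, and our fit will count it as axonal. Two spherical means fitted with an amplitude and a radius leave nothing over to expose that mistake. Stable glia would also give the same mistake on a rescan.

Do our data hold another measurement that the model must explain? We already fit second-order harmonics, whose norm is the spherical variance. Fibre orientations are the same in both shells, so their contribution cancels in the ratio, giving a second radius. If one cylinder population supplies the signal, the two radii must agree. Round somas drop out of the variance, but thick glial processes need not be isotropic and could inflate both, so agreement would support the model without proving it.

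I would withhold "thicker axons" and compare the two radii in both groups, averaging signals within coherent tract segments to limit noise and estimating parallel diffusivity from b ≤ 6. If a systematic gap survives plausible diffusivities, we report only larger effective MR radii of unknown cause.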